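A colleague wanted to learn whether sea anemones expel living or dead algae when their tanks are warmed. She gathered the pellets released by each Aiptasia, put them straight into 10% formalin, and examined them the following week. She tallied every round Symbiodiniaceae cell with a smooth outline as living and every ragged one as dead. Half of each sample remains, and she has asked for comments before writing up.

These tallies measure intactness and probably overstate viability, since algae can die without losing their outline. She should rescore the remainder after five minutes in 0.16% trypan blue. Fixation need not prevent this: Symbiodiniaceae preserved alive in 10% formalin are reported to keep excluding the dye, while those that died earlier admit it. Her estimate becomes golden-brown cells divided by brown and blue cells together.

As support is slender, she should process healthy and heat-killed Aiptasia symbionts identically, fixation included. Only if those controls fail to separate should she settle for reporting intactness.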